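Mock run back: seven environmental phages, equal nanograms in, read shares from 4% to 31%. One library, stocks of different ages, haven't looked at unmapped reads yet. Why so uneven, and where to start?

My best bet is that equal nanograms weren't equal amounts of phage DNA. Lysate preps carry varying amounts of host DNA, which Qubit counts, and NanoDrop counts RNA too. Start with the unmapped reads: map everything against all seven phages and their propagation hosts together. Plenty of reads from the hosts of the low phages would point to contamination. The fix is DNase and RNase treatment before opening the capsids, followed by Qubit and NanoDrop quantification. Assemble anything still unmapped, in case a stock holds an induced prophage or differs from its reference.

If nearly everything maps to your phages, check DNA condition next. Older stocks may have degraded, and short fragments are lost during cleanup. See whether share falls with age, run the inputs on a gel or TapeStation, and replace any smeared ones from fresh lysates.

The third candidate is library bias. PCR and tagmentation can underrepresent GC extremes, while modified bases, common in environmental phages, can hinder tagmentation and especially multiple displacement amplification. Plot depth against GC, and if there is a trend, use fewer cycles or a PCR-free prep. A clean, intact DNA that reads low and resists restriction enzymes despite having their sites is probably modified, and is worth trying with a single-stranded library method.

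Modification could also explain a high share if you pooled by Qubit, particularly with a single-stranded ligation library. The dye appears to underread DNA with T4-like glucosylated hydroxymethylcytosine, so you add more than intended. If a clean, RNA-free stock has a much higher NanoDrop to Qubit ratio than the others, pool it by absorbance.

Check the arithmetic as well. Equal mass should give about 14% of bases each, regardless of genome length, so you are between roughly 3.5-fold under and twofold over. If any phages are close relatives, make sure a mapping quality filter isn't discarding their shared reads.

One library can't separate bias from a pipetting slip. For the next run, remeasure each DNA, dilute so that you pipette at least 2 µl, and make two independent pools with duplicate libraries from each. Disagreement between pools points to mixing, while a repeated skew points to the DNA, its measurement or the chemistry. If it persists, quantify each phage in the pool by digital PCR or qPCR and use copies times genome length to set your expected shares.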